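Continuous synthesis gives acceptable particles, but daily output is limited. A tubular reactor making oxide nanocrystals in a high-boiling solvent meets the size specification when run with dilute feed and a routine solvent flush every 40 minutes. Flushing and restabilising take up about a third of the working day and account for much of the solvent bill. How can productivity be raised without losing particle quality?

The best prospect is segmented flow, which tackles the wall fouling that presumably makes the flushing necessary. Introduce nitrogen before the heated zone at roughly one volume per volume of liquid, and lengthen the coil to preserve residence time. Circulation within the slugs keeps particles suspended and often narrows the size distribution. Eliminating the downtime would raise output by up to 50%.

First, though, check whether every flush is needed. Extend a run while logging pressure and particle size, then set the interval comfortably short of the first drift. Simply reaching 80 minutes would give about 20% more product and halve the flush solvent per gram.

If your solvent is largely immiscible with water and the precursors tolerate moisture, water is another carrier to try. Add about three volumes per four of feed at an unheated tee and let it boil, with no back pressure regulator and a cooled, secured outlet vented behind a fume hood shield. The steam appears to prevent clogging by driving the droplets along. This works for ceria in benzyl alcohol and oleylamine at 180 °C, but other oxides and long runs need testing. Residence time becomes shorter and less predictable, so recheck yield and size.

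If an adherent film still forms, an immiscible carrier that preferentially wets the wall, such as a perfluoropolyether in PFA tubing, keeps the reaction off it. This suits temperatures within the tubing's rating, and the carrier needs recycling to be economical. Where fouling persists, alternate two coils so that one produces while the other is cleaned. Flushing at reaction temperature shortens restabilisation.

Once runs are stable, raise the feed concentration in steps of about 25%, holding the ligand-to-metal ratio constant and checking size each time. Judge each change by grams within specification per day, since a richer feed can lose its advantage through faster fouling.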